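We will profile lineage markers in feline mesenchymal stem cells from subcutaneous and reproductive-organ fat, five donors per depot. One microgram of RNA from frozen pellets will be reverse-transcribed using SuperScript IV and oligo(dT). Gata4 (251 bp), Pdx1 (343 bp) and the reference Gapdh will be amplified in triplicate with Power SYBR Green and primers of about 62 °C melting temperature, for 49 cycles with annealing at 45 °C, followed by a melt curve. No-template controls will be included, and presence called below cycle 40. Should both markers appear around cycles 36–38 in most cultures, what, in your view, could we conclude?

I start with what a signal at cycles 36–38 represents. For an efficient reaction it corresponds to roughly one to ten starting copies, from an aliquot probably representing hundreds or thousands of cells. An inefficient side reaction could arrive at the same point, and SYBR Green would report either.

Simple primer dimers or reagent contamination should also appear in the no-template controls, and dimers usually melt below products of 251 or 343 bp. If those controls are clean and the peaks are high-melting, I can largely dismiss both.

But the samples differ from water in more than their Gata4 and Pdx1 content, because they contain a whole transcriptome of cDNA. Annealing about 17 °C below the primer melting temperature lets partly matched primers extend on unrelated sequences. Once that happens, the product carries perfect primer sites and amplifies normally. Even very rare mispriming could give a signal by cycle 37, with a single respectable melt peak, while the water stays blank. This background therefore does not cancel against the control. Gapdh is no help either, since its abundant target outruns side products long before they matter.

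The samples may also contain genomic DNA, as I see no DNase step or control without reverse transcriptase. A few copies would suffice if the primers do not span introns. Both artefacts would recur across donors and depots, so consistency would not reassure me.

I would conclude only that something amplifies late, most likely nonspecific product or genomic DNA. The cycle 40 rule would not establish expression of either marker, let alone lineage potential. I would repeat with annealing near 58–60 °C, DNase-treated RNA, intron-spanning primers and no-reverse-transcriptase controls, alongside feline heart for Gata4, pancreas for Pdx1 and a non-expressing cDNA. I would then check product sizes and sequence the bands. Even confirmed products at these cycles would indicate only trace transcription or a few expressing cells.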